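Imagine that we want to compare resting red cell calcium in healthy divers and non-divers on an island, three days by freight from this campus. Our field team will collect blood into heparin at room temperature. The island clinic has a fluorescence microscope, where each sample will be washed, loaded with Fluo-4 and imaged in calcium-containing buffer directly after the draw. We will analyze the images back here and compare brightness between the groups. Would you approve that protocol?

Ask yourselves how old the blood is when somebody measures it. Had we put those tubes on the freight boat, we would have reason to worry. Leave healthy human blood at room temperature in heparin or EDTA, and within three days its resting Fluo-4 reading goes up. We can't yet say how that increase divides between calcium itself and the behavior of the dye. For such a voyage, we would pick citrate-phosphate-dextrose-adenine, refrigerate at 4°C and measure by 72 hours. And because one lab's results don't always match another's, we would test that choice side by side with fresh draws from the same people.

But look at where the microscope is. It's in the clinic, and the cells are measured straight after collection. All that crosses the water is a set of image files.

With blood this fresh, the common anticoagulants give similar resting signals, so heparin is a perfectly good choice. Have the team stain and image divers and non-divers alike, and approve the protocol as written.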